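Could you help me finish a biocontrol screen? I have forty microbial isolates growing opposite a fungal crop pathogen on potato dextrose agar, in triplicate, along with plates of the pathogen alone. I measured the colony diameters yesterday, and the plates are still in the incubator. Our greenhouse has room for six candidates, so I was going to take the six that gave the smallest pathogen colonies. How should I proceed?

Keep those plates, because you still need to learn where the pathogen is alive. A small colony may recover completely, while a large one may have been killed after spreading. Your six could exclude most of the killers.

1. Move an equal-sized pathogen plug from every plate to fresh agar, including weak inhibitors and controls. Cut at a consistent position, clear of the antagonist.
2. When the controls have grown well, calculate vitality as 100 × treated regrowth/control regrowth, excluding the plug. Zero suggests death. Flag plugs that sprout the antagonist, which could still be suppressing the fungus.
3. Repeat the screen with a second pathogen strain, since killing can be strain-specific. Run a non-antagonistic isolate against both, because even an inactive neighbor reduces growth.
4. Tabulate inhibition and vitality by strain. Favor isolates that sharply cut regrowth of one strain and inhibit the other beyond that inactive baseline.

Fill the spare places with other killers and strong reversible inhibitors, after checking identity and safety. Killers have not been shown to protect plants better, so compare both types in your greenhouse.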